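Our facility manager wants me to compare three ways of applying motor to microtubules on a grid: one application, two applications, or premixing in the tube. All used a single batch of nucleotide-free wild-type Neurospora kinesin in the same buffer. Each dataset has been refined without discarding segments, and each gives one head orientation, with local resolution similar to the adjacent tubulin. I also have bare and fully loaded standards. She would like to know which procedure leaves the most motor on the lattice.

My natural readout is the 80 Å layer line, so I should consider whether anything besides loading could move it. It becomes ambiguous when bound heads shift about their sites, as can happen with some mutants or nucleotide states. A crowded but floppy coat then gives a feeble signal, and coverage has to come from real-space density.

The refinements settle that question. Every procedure yields heads in a single pose, resolved about as well as the wall, and the protein and solution never change. Only the number of heads is left to vary.

I will therefore go ahead with the spectra. For each procedure I will sum equal numbers of intact segments, keeping protofilament number and defocus comparable and paying no attention to how decorated they look. After removing background and checking the small signal from the bare standard, I will express each intensity as a fraction of the fully loaded value. Its square root estimates occupancy. Resampling micrographs will give error bars, and if the best procedures overlap, I will recommend the easier one.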